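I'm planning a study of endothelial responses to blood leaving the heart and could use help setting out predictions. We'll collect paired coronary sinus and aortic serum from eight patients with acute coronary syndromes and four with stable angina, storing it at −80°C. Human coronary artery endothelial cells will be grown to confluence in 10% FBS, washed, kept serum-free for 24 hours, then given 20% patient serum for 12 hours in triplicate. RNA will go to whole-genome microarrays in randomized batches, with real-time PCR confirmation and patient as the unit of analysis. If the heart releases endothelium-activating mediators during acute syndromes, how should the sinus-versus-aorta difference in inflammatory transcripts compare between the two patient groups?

Each patient's aortic serum represents blood entering the heart, so subtracting its effect from that of sinus serum should remove most influences of systemic inflammation, medication and background serum composition. I want to check what might survive that subtraction.

Could the serum simply injure the cells? A day without serum stresses endothelial cells, and human serum contains active complement. But 20% human serum for 12 hours is ordinarily well tolerated, and any general toxicity would be shared within a pair. To mislead, it would have to be substantially greater in sinus serum specifically in acute patients. That seems unlikely after one passage through the heart, and intact monolayers with comparable RNA yields would be enough reassurance.

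The two samples also differ in how they are drawn. Slow aspiration through a sinus catheter could activate platelets, or one draw could follow heparin, contrast or angioplasty. Clotting releases platelet contents in both samples anyway, and a consistent catheter effect would also appear in stable angina and drop out of the group comparison. Heavier anticoagulation in acute patients might dampen some responses, but is unlikely to create a sinus excess. Taking both samples together before intervention, and processing them identically, should keep these errors small.

If the heart releases activating mediators, I therefore predict a larger positive sinus-minus-aorta difference in acute coronary syndromes, and a small or near-zero difference in stable angina. Transcripts such as ICAM1, VCAM1, CCL2 and CXCL8 are reasonable candidates, while SELE may be past its peak by 12 hours. I'd test the group-by-sampling-site interaction, comparing the eight within-patient log ratios with the four. Aortic serum from acute patients may itself be more activating, and coronary flow dilutes whatever is released, so the gradient may be modest, but its expected direction stands.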